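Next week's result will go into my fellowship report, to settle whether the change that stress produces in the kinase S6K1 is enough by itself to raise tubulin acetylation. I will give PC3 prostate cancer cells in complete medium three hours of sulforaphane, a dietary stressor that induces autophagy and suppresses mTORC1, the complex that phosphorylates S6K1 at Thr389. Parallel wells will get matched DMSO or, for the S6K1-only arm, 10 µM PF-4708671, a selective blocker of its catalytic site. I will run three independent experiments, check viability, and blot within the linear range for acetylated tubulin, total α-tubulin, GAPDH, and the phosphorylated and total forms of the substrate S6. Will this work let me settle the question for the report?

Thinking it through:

Three hours should be long enough, since tubulin acetylation can change within minutes to hours, and your viability check, total tubulin and linear-range blots cover toxicity and loading. S6K2 also phosphorylates S6, so some signal may survive the inhibitor, but a clear fall would still show that the drug is working. Sulforaphane has many other targets, which is why a separate S6K1 arm makes sense.

The harder issue is whether that arm reproduces what stress does to S6K1. Suppressing mTORC1 leaves the protein dephosphorylated at Thr389, which lowers its activity but also changes its conformation and binding partners. For example, unphosphorylated S6K1 associates with the eIF3 complex and is released upon phosphorylation. PF-4708671 blocks catalysis while mTORC1 remains active in complete medium, and it typically increases Thr389 phosphorylation. Your two treatments would therefore both lower phospho-S6 while leaving S6K1 itself in opposite phosphorylation states, and your blots would not show the difference.

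That would be harmless if acetylation depended only on lost kinase activity. But if the dephosphorylated protein acts by binding something, perhaps a regulator of tubulin deacetylation, the inhibitor could do nothing even though the stress-induced change is sufficient. A negative result would then invite the wrong conclusion. A positive one would be more useful, but would show only that catalytic inhibition can raise acetylation. I am confident that the two states differ, though I cannot say whether tubulin responds to that difference.

So next week's experiment cannot be relied on to settle the question. I would test sufficiency by depleting endogenous S6K1 and restoring either the non-phosphorylatable T389A mutant or wild type at near-native levels in unstressed cells. Include depletion alone, to separate losing the activity from gaining the dephosphorylated protein, and blot for phospho-Thr389 and total S6K1 in every arm. If the report is due before that is done, describe the inhibitor result as a test of catalytic inhibition and leave sufficiency open.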